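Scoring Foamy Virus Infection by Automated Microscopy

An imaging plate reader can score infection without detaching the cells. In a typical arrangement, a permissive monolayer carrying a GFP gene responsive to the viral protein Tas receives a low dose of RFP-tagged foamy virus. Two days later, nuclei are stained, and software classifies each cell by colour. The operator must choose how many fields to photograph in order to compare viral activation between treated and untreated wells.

The number of fields depends on how RFP is expressed. A constitutive cassette can glow even when the genome is defective or its weak internal promoter has not started making Tas. Allow for about one green cell per ten red cells, since budgeting for one in two yields a fifth of the intended events. When RFP is translated together with Tas, most red cells are green, but only because inactive infections go unseen.

To measure activation, choose the constitutive design. Image a pilot well to estimate the red fraction f and the green share p, as the one-in-ten guide has a narrow basis and may shift with cells, timing and optics. For k double positives at c cells per field, photograph k/(c × f × p) fields. With k = 300, c = 500, f = 0.03 and p = 0.1, this is 200 fields. Repeat the calculation for every treatment.

Record red titer alongside green share. Repression of the internal promoter chiefly lowers the share with a constitutive marker, whereas a linked marker loses red cells and keeps its high overlap.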